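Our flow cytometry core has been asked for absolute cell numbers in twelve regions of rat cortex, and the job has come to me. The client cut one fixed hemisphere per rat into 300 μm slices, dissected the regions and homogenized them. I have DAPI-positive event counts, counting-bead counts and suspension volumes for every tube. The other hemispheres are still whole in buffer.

Slicing and subdividing fixed cortex can lose a substantial share of its nuclei before any suspension exists, even when nothing visible is left behind. My beads only tell me what is in the tube. Finely divided mouse cortex can come out a quarter or more low, suggesting a factor near 1.4, but that figure is weakly established and doesn't transfer to rats cut at 300 μm. I have to measure ours.

I'll ask for the spare cortices to be dissected whole, with the same outer edges and white matter trimming, then homogenize them and count with the same beads and gates. For each rat, F is the whole-cortex count divided by the twelve-region sum. I'll scale its regions by F before taking group means, and send back the raw values and factors as well.

My checks will be consistency of F between rats and agreement of the whole counts with independent, anatomically matched counts. I'll tell the client that this presumes symmetric sides and uniform proportional loss, so it can't restore a selectively depleted region or cell type.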